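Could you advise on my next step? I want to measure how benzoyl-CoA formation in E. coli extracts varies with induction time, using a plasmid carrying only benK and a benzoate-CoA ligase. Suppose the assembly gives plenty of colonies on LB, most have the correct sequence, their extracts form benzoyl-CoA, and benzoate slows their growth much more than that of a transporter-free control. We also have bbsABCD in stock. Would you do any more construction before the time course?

A benzoate transporter and a CoA-activating enzyme can each clone well yet give no correct clones when combined. That happens with BenK in one E. coli cloning system on rich medium without added benzoate, and it is the reason for normally including benzoyl-CoA-consuming genes such as bbsABCD at the design stage.

In the case you describe, however, you would already have the pair. Correct clones are plentiful, the extract assay demonstrates activation, and the growth comparison demonstrates uptake. Those are the very checks that would expose survivors with inactivated genes. There is no cloning failure for extra genes to rescue, and a consumer could remove some of the thioester you want to measure.

Freeze stocks of a few verified clones and start your cultures from them. Induce under matched conditions, harvest at your chosen times, and assay benzoyl-CoA formation per amount of extract protein, with uninduced and empty-vector cultures as controls. Leave bbsABCD in the freezer and run the time course with the two-gene plasmid.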